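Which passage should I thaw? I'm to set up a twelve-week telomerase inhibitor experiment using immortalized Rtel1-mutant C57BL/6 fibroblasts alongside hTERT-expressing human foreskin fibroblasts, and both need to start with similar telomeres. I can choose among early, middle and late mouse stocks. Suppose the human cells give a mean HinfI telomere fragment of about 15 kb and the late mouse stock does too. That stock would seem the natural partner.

Two lanes at 15 kb wouldn't tell me that the repeats match. For mouse fibroblasts like mine, the sequenced median can fall roughly 10 kb below the gel mean, while in engineered human fibroblasts the drop can be only half that. I might be giving the mouse cells a much smaller reserve and then blaming their earlier arrest on the drug. With only one mouse–human pairing behind that contrast, I won't treat those gaps as conversion factors.

Instead, I'll thaw all three stocks and extract high-molecular-weight DNA from them and from the human cells. Multiplexed NanoTelSeq needs 1–10 µg of each. Once the long reads are arranged from largest to smallest, I'll accept those that exceed the running median telomere length by more than 100 nucleotides, so that truncated molecules have less influence. Then I'll compare medians and look at the shortest tracts.

Gels will do for following large losses in each line over the twelve weeks. The starting stock will be whichever matches the human cells by sequencing, even if its smear sits higher.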